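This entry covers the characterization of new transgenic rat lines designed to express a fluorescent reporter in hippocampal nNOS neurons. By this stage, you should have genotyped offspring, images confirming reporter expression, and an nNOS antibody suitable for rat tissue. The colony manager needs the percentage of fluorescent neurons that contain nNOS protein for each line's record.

1. Fix fresh hippocampal blocks briefly in 1% paraformaldehyde (PFA) in 0.1 M phosphate buffer, pH 7.4, without any 4% perfusion. Routine 4% PFA can hide around half the positive somata, probably by masking epitopes. Merely shortening it may not help.
2. Pilot one, two and four hours at 4°C, since the timing is unvalidated. Keep the shortest that preserves structure and reporter throughout.
3. Stain separate 4% tissue in the same batch. The supporting evidence is limited and comes from mice, so check the benefit in rats.
4. Wash promptly to end fixation, embed in agarose to support the soft tissue, and cut 50 µm sections.
5. Match stimulation history between rats, because activation may alter staining.
6. Score thin confocal planes. Light fixation can reveal nNOS in neighboring pyramidal cells and dendrites, which also rules them out as negative controls.
7. Record 100 × double-positive somata / all reporter-positive somata per rat, with the fixation. Call this a lower bound, because some neurons stain only in their processes.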